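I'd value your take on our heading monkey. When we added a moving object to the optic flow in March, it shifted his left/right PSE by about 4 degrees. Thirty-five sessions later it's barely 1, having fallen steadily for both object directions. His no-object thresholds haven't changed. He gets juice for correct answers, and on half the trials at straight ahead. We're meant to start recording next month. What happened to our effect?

Most likely you've trained it out. If juice follows true heading on object trials, the bias costs him reward, so he has learned to compensate. A steady decline for both directions with stable thresholds fits that well. Rewarding ambiguous headings randomly, always or never doesn't protect you, because errors at neighboring headings still fall mostly on one side.

I'd stop running the current schedule now, then do the following:

- Reward relative to his perceived straight ahead, so compensating gains him nothing. Interleave no-object trials with both object directions, and fit a shared decision bias plus a shift for each direction. Start with priors from early March, update after each trial, and put each reward boundary at its shift, excluding the decision bias. This isn't well established, so test it on simulated learners and watch for further decline.
- Try new object positions or speeds under that schedule. If the bias returns, the learning was specific and you have a stimulus to record with.
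- Compare early and late eye traces, and tighten fixation if his response to the object has changed.

The new rule may not restore the original effect, since the fit mistakes existing compensation for perception. Behavior alone won't easily tell you whether he sees heading differently or corrects his answer. If new objects don't help within a week or two, use a second monkey on this schedule from his first object trial, or record from this one to study the compensation.

Once you find a stimulus that works, save it for recording and maintain him on no-object trials.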